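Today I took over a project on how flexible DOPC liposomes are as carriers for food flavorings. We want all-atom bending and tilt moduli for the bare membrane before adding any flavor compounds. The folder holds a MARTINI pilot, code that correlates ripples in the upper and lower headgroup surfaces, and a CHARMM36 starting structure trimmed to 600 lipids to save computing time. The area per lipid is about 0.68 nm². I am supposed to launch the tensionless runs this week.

I must size the patch from the decoupling wavevector qd of the production model. Above qd the leaflets stop rippling together, and the pilot cannot tell me where that happens in CHARMM36. For DPPC, the all-atom value is about a quarter lower, at 0.82 nm⁻¹. That is only a starting guess for DOPC.

Keeping q < 0.9qd gives a provisional limit of 0.74 nm⁻¹. Here L = √(600 × 0.68/2) = 14.3 nm, so q = (2π/L)√(i² + j²), with integer indices, offers just two usable magnitudes. I need at least four, and extra time creates none.

I will therefore start with 1,800 lipids and allow microsecond-scale sampling. From the phosphorus surfaces' Fourier amplitudes, I will fit

L²q⁴Re⟨h₊h₋*⟩/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴],

floating qd along with the bending modulus κ and tilt modulus κθ. Then I will redraw the window, recount, and enlarge if needed. Equivalent wavevectors and alternative cutoffs will supply my errors. Adding flavor compounds will mean checking qd again.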